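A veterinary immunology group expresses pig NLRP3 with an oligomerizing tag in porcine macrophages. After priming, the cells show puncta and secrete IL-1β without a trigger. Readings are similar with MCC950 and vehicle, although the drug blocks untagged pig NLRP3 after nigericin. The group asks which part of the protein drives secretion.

MCC950 works by keeping NACHT closed. Tag-driven clustering probably loosens that state, so even unmutated, pretreated NLRP3 can escape. Unchanged secretion can thus arise whether NACHT is used or bypassed.

To separate these cases, attack NACHT differently. Titrate CY-09 and oridonin, calculating 100 × treated/vehicle at doses that spare a trimerized pyrin domain, and make a Walker A mutant of the fusion. Falling secretion and an inactive mutant mean that NACHT still drives the signal. This reasoning comes from sparse mouse-cell pharmacology, so these tests must establish whether it applies in pigs.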